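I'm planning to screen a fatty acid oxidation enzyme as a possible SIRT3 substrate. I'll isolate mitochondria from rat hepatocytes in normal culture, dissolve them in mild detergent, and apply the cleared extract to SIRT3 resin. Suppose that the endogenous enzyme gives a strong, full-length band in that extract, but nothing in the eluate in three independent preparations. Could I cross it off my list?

Best answer: The usual suspect would be poor release from the mitochondria, but a strong band in the cleared extract disposes of that.

The harder issue is that you would be testing recognition of one chemical state of a protein, while letting the cell decide which state you collect. Many enzymes bind their starting material more tightly than their finished product. An efficiently handled substrate can therefore arrive almost entirely in a form that washes off.

Hepatocyte mitochondria have their own SIRT3 and the NAD⁺ to run it, so your candidate may be deacetylated long before it reaches the resin. An antibody to the protein wouldn't tell you, and three preparations would repeat the same bias. You might discard one of your best substrates. This is the probable explanation for weak capture with one other sirtuin and its prey, so for SIRT3 it needs checking.

Keep the candidate, and include cells whose sirtuins are inhibited before harvest. Supplementing the isolation buffer cannot recover groups already removed. Begin with 10 mM nicotinamide for 24 hours alongside vehicle controls, adjusting for hepatocyte survival and the candidate's abundance. Immunoprecipitate it from a parallel sample, with inhibitors present, to see whether its acylation really rises. Then run both extracts on SIRT3 and tag-only resin without added NAD⁺. If treatment increases the share of input retained, take the candidate on to a direct deacylation assay.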